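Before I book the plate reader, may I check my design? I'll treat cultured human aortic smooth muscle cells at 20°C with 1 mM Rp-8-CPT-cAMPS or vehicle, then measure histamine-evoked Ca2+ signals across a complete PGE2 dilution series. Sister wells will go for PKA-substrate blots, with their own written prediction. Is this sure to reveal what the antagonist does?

Yes, for these cells and conditions you can rely on that design. The antagonist partly dims PGE2-evoked bands, leaves the greatest achievable Ca2+ suppression untouched, and raises the half-maximal PGE2 concentration roughly threefold. Your dilution series will capture the functional change that one saturating dose would conceal.

Space the doses closely enough, with enough replicates, to resolve half a log unit, and reach both plateaus. Subtract the antagonist pIC50 from the vehicle pIC50 and take the antilog. Book the reader, and report that fold shift alongside the maxima and the blot.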